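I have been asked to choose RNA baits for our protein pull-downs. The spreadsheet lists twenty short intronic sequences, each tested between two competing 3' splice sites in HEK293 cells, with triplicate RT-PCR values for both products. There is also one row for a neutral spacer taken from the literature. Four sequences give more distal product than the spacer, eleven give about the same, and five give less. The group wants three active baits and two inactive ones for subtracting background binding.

These numbers arise from two splice sites competing on a transcript, and any insert between them can tip the balance, including the spacer. Every label in the sheet therefore means "relative to that spacer".

If it was cleared only of exonic enhancers and silencers, it could still hold an intronic element, most likely one that suppresses the proximal site. My eleven apparent negatives could then be suppressors, and the five apparent enhancers could be inert. With an active background bait, I might subtract the very proteins we want. I need a baseline before I order RNA.

First, I will scan the spacer and possible replacements, with their cloning junctions, for exonic enhancers, exonic silencers and every member of each conserved intronic motif family. Lacking a catalog, I can count five- to seven-base words in mammalian alignments of the 400 intronic bases on each side of internal exons. I would flag those conserved more often than others of their length, by chi-squared test at Bonferroni-corrected p below 0.001.

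Next comes the part I cannot skip, because scans miss some active sequences. I will transfect six to nine unrelated, length-matched controls in triplicate beside the candidates and calculate distal / (distal + proximal). Any control that both matches a motif and shifts as predicted gets reclassified, on the record. Unexplained outliers stay in view.

Then I will t test each candidate against the average of the remaining controls at p below 0.01, weigh its effect against the spread among those sequences, and repeat against the most suppressive one.

Suppressors that pass both comparisons can become active baits. Background baits should lack known motifs and sit near the panel's center. For now, the eleven are unresolved, and even a confirmed hit will only be known to work in this reporter.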